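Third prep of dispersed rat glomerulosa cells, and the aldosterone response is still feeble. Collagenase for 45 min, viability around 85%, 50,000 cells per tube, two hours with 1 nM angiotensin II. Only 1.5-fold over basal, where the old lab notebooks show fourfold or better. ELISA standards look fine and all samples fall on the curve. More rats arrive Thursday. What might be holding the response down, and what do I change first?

My first suspect is the digestion, especially if the collagenase lot differs from the one in the notebooks. Cells can exclude dye yet respond poorly to angiotensin II. On Thursday, split the tissue between 25 and 45 minutes of digestion, wash well, and rest the cells for an hour before stimulating in fresh medium.

The other candidates are easy to cover in the same prep:

- The peptide may have degraded or stuck to plastic. Make fresh stock and dilute in low-binding tubes with 0.1% BSA.
- The medium may be limiting. Aim for about 4 mM potassium, 1.2 mM calcium and pH 7.4.
- The rats may be sodium replete, which blunts the response. Compare their chow with the old records.
- Cells from male rats may be less sensitive to angiotensin II and potassium. If the notebooks used females and yours are male, try females alongside.

Run basal, 0.1, 1, 10 and 100 nM angiotensin II, 8 mM potassium and 10 nM ACTH. Good potassium and ACTH responses point to the peptide or its receptors. If everything is weak, suspect cell damage or medium, and check for excess large, lipid-rich fasciculata cells.

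Before then, compare your absolute basal output with the notebooks. A high basal compresses the fold change and calls for extra washing and a potassium check. If nothing helps, try another collagenase lot or give the rats a week of low-sodium chow.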